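A crisp copy of the mold suggests that a microchannel will carry its intended flow. In water-softening polymer and cellulose films, that impression is wrong, because soaking and sealing can remove half the depth or more. The channel must be judged after bonding.

A small designed protein can also look finished, folding well and resisting heat, while barely binding its target. A distant crosslink sometimes improves binding greatly, possibly by repositioning the helices. The mechanisms differ, but both objects satisfy a structural inspection that leaves a further demand untested.

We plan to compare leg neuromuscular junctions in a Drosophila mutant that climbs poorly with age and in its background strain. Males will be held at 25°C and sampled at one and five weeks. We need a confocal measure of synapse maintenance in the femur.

Here too, an acceptable structure could be mistaken for a working one, with the error favoring health. The arbor is our molded channel or folded protein, and keeping synaptic machinery is the further demand. Measuring only branches could miss the mutant's defect.

On the flight muscles of aging, poorly flying mutants, HRP-traced length often holds or increases while boutons lose Synapsin and dPak, which are the steadier indicators of decline. Legs may behave differently, so check as follows.

1. Co-stain for HRP, Synapsin and dPak, and confirm clear labeling in young control legs.
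2. Image a fixed region and depth, and locate boutons using HRP only.
3. Record length and the percentage of boutons positive for each marker.
4. Compare age-related changes between strains, alongside climbing. If the mutant loses more markers without shortening, reject length as the measure.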